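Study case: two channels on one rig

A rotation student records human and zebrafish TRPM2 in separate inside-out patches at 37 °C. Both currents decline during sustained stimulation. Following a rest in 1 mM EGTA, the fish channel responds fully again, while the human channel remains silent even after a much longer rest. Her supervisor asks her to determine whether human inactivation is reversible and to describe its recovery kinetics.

If Ca²⁺ drives a channel into inactivation, detailed balance requires the inactivated state to bind Ca²⁺ more tightly, by several hundredfold in a model of zebrafish TRPM2.

Question 1. Why is the silent patch inconclusive?

Answer: Her resting solution still holds about 1 nM free Ca²⁺. Recovery rate follows approximately k₀/(1 + [Ca²⁺]/K), where k₀ applies at zero Ca²⁺ and K is the apparent dissociation constant of inactivated channels. When K lies far below 1 nM, recovery almost stops. This appears to be the case for the human protein.

Question 2. What should she do instead?

Answer: Above all, she should bring Ca²⁺ down to low picomolar levels. She mixes 10 mM CDTA with 140 mM Na-gluconate and 10 mM PIPES, and titrates to pH 7.1 with NaOH. She adds neither Mg²⁺, a competitor for CDTA, nor ADP ribose, which reinforces the trapped state. Another chelator would first need checking with free Ca²⁺ ≈ apparent Kd × total Ca²⁺ / unbound chelator.

Her pipette contains 1 mM EGTA. Every bath contains 10 µM dioctanoyl-PIP₂ against lipid loss and 200 µM AMP against TRPM4-like currents.

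She inactivates the channels with 32 µM ADP ribose plus about 110 µM free Ca²⁺, then washes. Using fast exchange, she delivers 1–2 s test pulses at times between ten seconds and several minutes. The pulses must be sparse, because each quickly inactivates recovered channels. She fits normalized peaks against summed wash time, without the pulse time, and states both the time constant and the plateau.

Question 3. How should she verify and interpret the outcome?

Answer: She exposes a single patch to EGTA and then to CDTA for the same duration, retaining zebrafish as her positive control. Partial recovery confined to CDTA supports Ca²⁺ trapping. Support in the human channel is only qualitative, the picomolar figure is calculated from 25 °C constants, and CDTA could strip structural metals. She cannot infer recovery in living cells, which contain far more Ca²⁺.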